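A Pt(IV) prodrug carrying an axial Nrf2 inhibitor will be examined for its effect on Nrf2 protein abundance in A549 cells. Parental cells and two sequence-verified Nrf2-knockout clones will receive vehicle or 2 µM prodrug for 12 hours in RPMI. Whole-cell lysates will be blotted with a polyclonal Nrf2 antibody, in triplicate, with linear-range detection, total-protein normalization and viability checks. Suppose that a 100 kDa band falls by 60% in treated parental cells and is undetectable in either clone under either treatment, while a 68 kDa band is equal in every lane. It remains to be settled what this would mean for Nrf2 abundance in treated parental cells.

The interpretation depends first on which band represents Nrf2. Its sequence predicts a mass near 68 kDa, which might seem to favor the unchanged band. Estimating mass from migration, however, presumes typical SDS binding and shape, and the acidic, largely disordered Nrf2 runs anomalously slowly, near 100 kDa. The knockouts decide the matter independently of size. The upper band disappears in two sequence-verified clones, whereas the lower band persists at full strength and is therefore a cross-reacting protein. A residual truncated product would not plausibly appear at identical size and intensity in both clones and the parent.

A second consideration is whether basal Nrf2 is abundant enough for a decrease to be measured. In many cell lines it is barely detectable without induction, but A549 cells have defective KEAP1 and accumulate it constitutively. With detection in the linear range and triplicate samples, a 60% fall is well within what the blot can resolve. Movement between nucleus and cytoplasm would not explain that fall, because whole-cell lysates contain both pools.

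The platinum component raises the possibility that the signal reflects dying cells or general protein loss. Total-protein normalization accounts for reduced material, and the viability checks would expose substantial killing at 12 hours. Platinum stress could still lower Nrf2 by slowing its synthesis, but that would be a real decrease in abundance. Whether the axial inhibitor, the platinum or their combination is responsible is a separate question from the one posed. Masking by platinum adducts is also improbable, since a polyclonal antibody generally recognizes several epitopes and a 2 µM exposure is unlikely to block most of them.

The result would therefore mean, with high confidence, that Nrf2 protein in treated parental cells has fallen by about 60%, to roughly 40% of the vehicle level, under these conditions. The 100 kDa band is the one to quantify, the 68 kDa band is nonspecific, and the design supports this reading without further controls.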